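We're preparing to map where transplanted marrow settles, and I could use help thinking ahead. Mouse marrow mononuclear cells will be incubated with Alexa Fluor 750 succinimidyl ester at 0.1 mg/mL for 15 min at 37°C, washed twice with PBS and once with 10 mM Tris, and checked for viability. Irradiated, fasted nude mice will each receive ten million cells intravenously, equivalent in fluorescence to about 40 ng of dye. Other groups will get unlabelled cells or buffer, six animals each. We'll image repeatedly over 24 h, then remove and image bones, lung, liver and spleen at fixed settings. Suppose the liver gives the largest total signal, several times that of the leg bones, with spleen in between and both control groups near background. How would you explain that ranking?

The ranking most likely reflects where the injected cells went, with the liver taking the largest share. It is a large organ with high blood flow, and its sinusoids and Kupffer cells retain circulating cells and clear damaged ones. The spleen also traps and recruits marrow cells efficiently, but is much smaller, especially after irradiation. Leg bones contain only a fraction of the body's marrow, so a lower total there is compatible with good homing.

Free dye is an unlikely explanation. Three washes at roughly fiftyfold dilution each would leave around 1 ng/mL, or a fraction of a nanogram per injection, against 40 ng on the cells. Tris quenches remaining ester, and the bound label is covalently attached. Any small, water-soluble dye released later should mostly leave in urine, so it would hardly build a liver signal several times that of bone.

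Report the order as liver, spleen, then leg bones for total donor-derived signal. Adding signal per gram will help show how much of the liver's lead comes from its size.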